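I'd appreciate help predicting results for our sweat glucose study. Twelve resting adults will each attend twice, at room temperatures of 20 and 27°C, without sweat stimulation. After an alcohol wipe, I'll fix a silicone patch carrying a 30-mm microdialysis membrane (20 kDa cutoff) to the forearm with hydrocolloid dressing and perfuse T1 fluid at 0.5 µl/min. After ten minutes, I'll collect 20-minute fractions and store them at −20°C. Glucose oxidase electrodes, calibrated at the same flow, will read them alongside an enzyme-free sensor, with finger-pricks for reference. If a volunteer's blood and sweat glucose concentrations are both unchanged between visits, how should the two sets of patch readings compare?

The readings need not match, and will probably be higher at 27°C if that volunteer sweats more in the warmer room.

Equal readings would require the skin to maintain the glucose concentration around the membrane despite continuous removal. Your pump delivers 10 µl per fraction. Resting forearm sweat is very roughly tens of nanolitres per square centimetre per minute or less, so a square centimetre supplies perhaps under 1 µl in that time. The perfusate will therefore deplete the surface, and readings will largely reflect glucose delivery divided by perfusion flow. Doubling sweat output could nearly double the signal at an unchanged concentration.

The size of the difference is uncertain, since some people barely sweat at 27°C and both visits could approach the detection limit. Early fractions may also contain residual surface glucose.

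Neither calibration at matched flow nor the enzyme-free sensor corrects for supply. Measure local sweat rate alongside the patch, and report glucose collected per minute unless you can establish the sweat volume sampled.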